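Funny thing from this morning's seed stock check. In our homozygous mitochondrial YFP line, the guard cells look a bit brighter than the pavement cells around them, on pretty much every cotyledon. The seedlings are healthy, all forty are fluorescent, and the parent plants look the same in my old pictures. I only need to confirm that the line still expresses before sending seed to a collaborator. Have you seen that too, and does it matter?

Brighter guard cells are common with fluorescent reporters, and it doesn't matter here. They pack more cytoplasm and mitochondria into a small area than the highly vacuolate pavement cells do, and promoter activity can also differ between cell types.

With all forty seedlings healthy and fluorescent, and the same pattern in the parents, you've confirmed that the line still expresses. Go ahead and send the seed.

Include the generation, harvest date, selection marker and one of this morning's images with its settings. Mention the guard cells too, so your collaborator knows to set the exposure on whichever cell type they plan to measure.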